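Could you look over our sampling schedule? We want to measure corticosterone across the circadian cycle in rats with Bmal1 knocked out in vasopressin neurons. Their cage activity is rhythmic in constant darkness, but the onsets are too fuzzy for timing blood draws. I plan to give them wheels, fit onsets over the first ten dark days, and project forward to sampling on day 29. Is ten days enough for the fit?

There may be no running rhythm left by day 29. In mice, this knockout generally spares a weak home-cage rhythm, but most animals turn arrhythmic on wheels around 10–20 days into darkness. Reports are mixed and rats may differ, so pilot it first.

Record four dark weeks with and without wheels, tracking motion in both groups. Test each rat's first and final weeks separately by chi-square periodogram, since pooling lets early cycles hide a later loss. Time your draws only from a readout that is still rhythmic in that final week.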